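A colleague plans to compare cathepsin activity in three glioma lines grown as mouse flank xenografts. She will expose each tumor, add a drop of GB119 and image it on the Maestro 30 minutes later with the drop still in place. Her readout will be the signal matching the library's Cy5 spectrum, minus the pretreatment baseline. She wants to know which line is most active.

The drop stays on, so every tumor will carry both intact and activated probe. A pretreatment baseline cannot remove light from the intact form, and one library spectrum assumes that the two differ only in brightness. Yet GB119's emission shifts when it is activated on flank tumor. Only a lone, unquantified example shows this, and its cause is unsettled.

She should record an intact reference from probe freshly placed on skin, together with probe in a tube, and an activated reference from tumor at its peak, around 30 minutes. After subtracting autofluorescence from both, she should unmix them alongside untreated tissue and the stage, then compare lines on the activated component alone.

Each line also needs a normal tissue site, which should stay low, and a separate tumor site given probe plus a 100-fold excess of GB111-NH2, which should be suppressed. All must be read unwashed.

I would approve the plan with both analyses included. If the intact component barely alters those three kinds of site, she can use her original readout with the inhibitor control. Otherwise, she should keep both components.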